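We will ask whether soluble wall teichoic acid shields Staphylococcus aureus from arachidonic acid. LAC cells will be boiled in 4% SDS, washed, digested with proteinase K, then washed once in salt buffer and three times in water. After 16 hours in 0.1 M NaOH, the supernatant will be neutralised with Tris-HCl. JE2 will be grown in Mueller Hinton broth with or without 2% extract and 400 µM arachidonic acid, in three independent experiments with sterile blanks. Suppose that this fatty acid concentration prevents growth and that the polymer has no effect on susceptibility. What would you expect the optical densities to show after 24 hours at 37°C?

Your extraction relies on teichoic acid being covalently attached to a tough, insoluble wall that survives detergent and protease, then releases the polymer in alkali. LAC has exactly that kind of wall, so the method suits it.

The product is still crude, and I would consider whether something else in it could rescue growth. Protein or membrane lipid could bind arachidonic acid, but boiling SDS, proteinase K and washing remove most of both. Soluble peptidoglycan fragments are poor fatty acid binders. After fiftyfold dilution, these remnants would have to sequester a substantial share of 400 µM fatty acid, which is unlikely.

Reagent carryover also looks small. The neutralised alkali contributes roughly 2 mM salt, with a few millimolar Tris, which matters little in Mueller Hinton broth. SDS would need to approach micellar concentrations to trap much fatty acid, and the repeated washes and dilution should leave it far below that. Arachidonic acid may cloud the broth, but sterile blanks with matching additions will account for this.

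I would expect JE2 to grow to a similarly high density in plain broth and in broth with extract alone. With arachidonic acid, the optical density should stay near the matching blank at 24 hours, whether or not extract is present. That would correctly indicate no protection by this dose of soluble polymer, bearing in mind that alkali strips its D-alanine esters.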